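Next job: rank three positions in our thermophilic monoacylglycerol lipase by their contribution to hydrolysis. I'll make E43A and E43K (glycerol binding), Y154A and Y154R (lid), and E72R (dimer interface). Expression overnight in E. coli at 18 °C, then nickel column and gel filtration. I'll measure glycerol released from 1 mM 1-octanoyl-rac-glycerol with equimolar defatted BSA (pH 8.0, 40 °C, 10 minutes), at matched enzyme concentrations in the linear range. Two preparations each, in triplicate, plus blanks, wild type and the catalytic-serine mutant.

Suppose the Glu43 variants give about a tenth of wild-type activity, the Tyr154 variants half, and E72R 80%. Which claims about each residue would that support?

Matching protein concentrations only works if each variant has a similar active fraction. Could misfolding explain the Glu43 result? About 90% of both variants would have to be inactive despite passing through gel filtration. That seems unlikely for a thermophilic protein at 40 °C, provided the elution profiles resemble wild type.

BSA binds some substrate, but equally in every tube. What need not cancel is saturation, because a variant with a higher Km loses rate even if its turnover is intact. That still counts as a contribution to hydrolysis, although I cannot separate binding from chemistry at one concentration. I also cannot assume that E72R breaks the dimer, since one substitution may leave it intact.

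I would rank the positions Glu43, then Tyr154, then Glu72 under these conditions. Glu43 is important but not essential, assuming the residual activity exceeds the serine mutant's, and its tenfold effect fits glycerol recognition without proving it. Tyr154 contributes modestly, though a twofold effect does not establish a role in lid movement. Glu72 tolerates charge reversal with little loss, which does not show that dimerization is dispensable. For those mechanistic claims I would start with substrate saturation curves and the oligomeric state near assay concentration, but the ranking stands without them.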